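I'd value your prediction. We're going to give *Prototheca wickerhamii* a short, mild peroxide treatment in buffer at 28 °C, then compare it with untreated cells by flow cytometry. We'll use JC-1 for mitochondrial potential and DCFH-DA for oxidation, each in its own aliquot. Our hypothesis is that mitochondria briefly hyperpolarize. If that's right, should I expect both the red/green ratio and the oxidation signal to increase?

Overlap between the two green emissions is the obvious worry, but separate aliquots remove it.

What troubles me is that your prediction rests on a conversion from signal to physiology that was worked out in other organisms. If that conversion fails, opposite hypotheses can produce the same reading. Both signals might well rise, and you would count that as confirmation even if the mitochondria had lost potential.

This is a real possibility in *P. wickerhamii*, where depolarizing treatment with CCCP can elevate the JC-1 ratio. We have little evidence on how generally that happens, and no known cause, so I can't predict your ratio. Extra oxidation cannot tell you which way the potential went.

Stain a range of CCCP doses beside your untreated and peroxide samples, with matched vehicle and dye-free controls. Check propidium iodide uptake at the same dose and time too, as leaky cells may stain differently. Read CCCP first. Unless it plainly lowers the ratio, a peroxide-induced increase is at most a possible mitochondrial disturbance of unknown direction, and you should avoid even "consistent with hyperpolarization". To claim that, you need confirmation from a second potential-sensitive probe that responds correctly to an uncoupler.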